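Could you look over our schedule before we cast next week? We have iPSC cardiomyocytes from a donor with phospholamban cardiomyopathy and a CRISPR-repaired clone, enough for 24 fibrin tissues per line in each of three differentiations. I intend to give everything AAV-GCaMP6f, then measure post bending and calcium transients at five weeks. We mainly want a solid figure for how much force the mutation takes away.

Make one major change, which is to take that figure from tissues that never receive the sensor. Sustained GCaMP6f expression buffers calcium and can make mutant tissues stronger while making repaired ones slightly weaker. You could miss half the deficit or more, although that rests on one patient background and cannot serve as a correction factor.

1. In each differentiation, assign eight tissues per line to no virus, eight to empty AAV and eight to AAV-GCaMP6f, matching viral doses.
2. Record force at identical age, pacing and external calcium. Within each arm, compute R = mean mutant force / mean repaired force. Your headline figure is 1 − R without virus.
3. Check empty AAV against no virus for delivery effects. Then divide the sensor R by the empty-AAV R. A quotient above one suggests masking. Estimate its interval from a batch-adjusted genotype-by-vector model of log force, and keep arms separate unless it excludes meaningful distortion.
4. Examine raw forces to see which genotype changed.
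5. Regard the GCaMP transients as possibly rescued, and cross-check sensor-free cells briefly loaded with Fura-2, including time to 80% decay.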